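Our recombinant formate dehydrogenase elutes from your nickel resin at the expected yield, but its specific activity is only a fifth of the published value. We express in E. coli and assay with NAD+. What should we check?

With a normal yield, my first suspect is the assay conditions, followed by partly inactive enzyme. Match the paper's pH, temperature and unit definition, and try fresh 2 mM NAD+ with 100 to 200 mM formate. Measure initial rates at 340 nm (6.22 per mM per cm) at two enzyme dilutions. Doubling each substrate should barely change the rate.

Next, desalt an aliquot and reassay, since imidazole or leached nickel can inhibit. Exclude azide and nitrate, which are strong inhibitors. Check purity on a gel and measure protein after desalting, because contaminants and imidazole absorbance can inflate the concentration.

The remaining cause depends on your enzyme. Metal-independent types, such as those from Candida or Pseudomonas, are prone to cysteine oxidation, so purify quickly in the cold and elute into 1 to 5 mM DTT with 1 mM EDTA and 10% glycerol. For a molybdenum or tungsten enzyme, incomplete cofactor loading becomes the leading suspect. Coexpress its FdsC or FdhD maturase, supply about 1 mM molybdate (or tungstate, as appropriate), induce slowly at 20 to 25 °C and limit oxygen exposure.

To locate the loss, compare total units in the lysate, flow-through and eluate. Poor recovery implicates purification, while good recovery points to the assay or expression. If everything else checks out, cleave or move the His tag.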